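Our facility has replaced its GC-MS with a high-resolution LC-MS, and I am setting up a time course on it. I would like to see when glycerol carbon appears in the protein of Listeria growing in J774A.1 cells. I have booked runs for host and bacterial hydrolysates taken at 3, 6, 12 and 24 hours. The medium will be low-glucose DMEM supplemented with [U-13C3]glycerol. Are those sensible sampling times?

Sample at about two, four and six hours, and leave glucose out for that whole period. Low-glucose DMEM still contains about 5.5 mM, whereas 2.5 mM can be enough to stop glycerol labelling both the macrophages and the bacteria. The cultures would thrive and give a false negative, since no spectrometer can detect carbon that was never incorporated. Drop the late samples because extended glucose withdrawal damages the host.

Raise the cells with glucose as usual. When you infect, wash them into glucose-free RPMI plus 20 mM [U-13C3]glycerol and 2 mM glutamine, and add no glucose afterwards. Carry a glucose-fed infection for comparing viability and bacterial numbers. Give it tracer too, since the evidence for glucose interference is narrow.

For each amino acid with n carbons, correct for natural abundance and compute percentage excess as 100 × Σ(i × fᵢ)/n, where fᵢ is the share with i heavy carbons. If both fractions are still blank at six hours, troubleshoot delivery before interpreting the curve.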